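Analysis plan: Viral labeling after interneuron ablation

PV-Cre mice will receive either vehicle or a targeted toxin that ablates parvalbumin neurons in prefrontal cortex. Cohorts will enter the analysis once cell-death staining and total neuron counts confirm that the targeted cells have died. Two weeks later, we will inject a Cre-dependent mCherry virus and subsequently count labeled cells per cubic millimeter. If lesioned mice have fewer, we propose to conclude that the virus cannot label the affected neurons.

A living neuron can contain Cre while lacking the marker whose gene drives it. Extra cells of this kind appear in neonatal prefrontal cortex after prenatal valproate or poly(I:C), and a Cre-dependent virus can reach them. Marker loss among surviving cells therefore calls for a Cre stain before judging access.

Here, however, confirmed death is a condition of entry, so the affected neurons are no longer there to infect. We will compare labeled-cell density between groups, with the mouse as the unit, and interpret a reduction as proposed.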